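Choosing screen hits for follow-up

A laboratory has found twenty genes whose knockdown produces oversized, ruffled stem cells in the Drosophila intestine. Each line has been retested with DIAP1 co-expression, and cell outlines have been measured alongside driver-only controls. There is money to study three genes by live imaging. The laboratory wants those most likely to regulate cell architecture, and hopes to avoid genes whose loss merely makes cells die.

Ranking hits by their remaining distance from driver controls can fund the wrong genes. DIAP1 can enlarge stem cells without any knockdown, and convolution rises with size, so even a fully rescued hit may look abnormal.

The proper reference is an age-matched line expressing only DIAP1. Score size as the excess over that reference. Score shape by form factor (4π × area/perimeter²) among cells of comparable area, treating guts as replicates. Favour genes whose size-matched deformation exceeds the reference and is similar with and without DIAP1, provided the inhibitor demonstrably works.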